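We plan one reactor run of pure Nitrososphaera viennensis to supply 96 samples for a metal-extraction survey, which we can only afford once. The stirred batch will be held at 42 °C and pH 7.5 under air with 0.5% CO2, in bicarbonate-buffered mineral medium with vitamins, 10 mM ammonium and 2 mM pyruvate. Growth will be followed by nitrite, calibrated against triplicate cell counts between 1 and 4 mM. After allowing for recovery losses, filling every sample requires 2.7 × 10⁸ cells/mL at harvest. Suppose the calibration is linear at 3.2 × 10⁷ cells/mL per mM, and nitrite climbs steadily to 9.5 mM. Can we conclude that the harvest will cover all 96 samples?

Taking the calibration at face value, I get 9.5 × 3.2 × 10⁷, or about 3.0 × 10⁸ cells/mL, roughly 13% above the requirement. Recovery losses are already included, so I shouldn't subtract them again. But the counts only support the line up to 4 mM, or about 1.3 × 10⁸ cells/mL, leaving more than half the predicted harvest extrapolated.

The nitrogen balance looks reasonable. Ten millimolar ammonium can give 9.5 mM nitrite with a little left for biomass, and ammonia stripping should be modest at pH 7.5. The culture is pure, so no nitrite oxidizer is removing my signal. Bicarbonate and CO2 supply carbon, pH control handles the acid, and pyruvate scavenges peroxide.

What nitrite records, though, is ammonia oxidized for energy, and that energy need not become new cells. As nitrite accumulates or a trace nutrient runs down, more can go into maintenance while oxidation continues. Cells that do form may also attach to the walls and probes, where they keep making nitrite but never reach the harvested suspension. A steady nitrite climb excludes neither possibility. Indeed, a constant rate of production is what a population that has stopped increasing would give.

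How much deterioration can I tolerate? The last 5.5 mM must add about 1.4 × 10⁸ cells/mL, which means 2.6 × 10⁷ per mM, or 81% of the calibrated yield. A drop of just a fifth in the unmeasured range would leave me short. I don't know that it will happen, but nothing measured rules it out, and the run cannot be repeated.

So I can't conclude that all 96 samples are covered, and a shortfall is a real risk. I would count suspended cells directly from 4 mM onward and just before harvest, and commit to the full survey only if the count clears 2.7 × 10⁸ cells/mL by more than its error. Otherwise I would fill fewer samples completely, in a priority order chosen beforehand.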